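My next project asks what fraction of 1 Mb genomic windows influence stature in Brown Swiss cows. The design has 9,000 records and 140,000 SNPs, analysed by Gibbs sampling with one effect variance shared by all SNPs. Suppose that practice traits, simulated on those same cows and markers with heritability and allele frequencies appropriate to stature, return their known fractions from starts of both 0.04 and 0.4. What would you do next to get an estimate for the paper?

I would fit the real stature records with all 140,000 SNPs.

The danger with this model comes when markers overwhelm records. At around 150 SNPs per record, simulated cattle traits with effects in a tenth of windows appear to have effects almost everywhere, and separate chains can agree on that wrong answer. Failure to recover a known fraction is what would justify trying a reduced marker set.

Under your supposition, the complete panel returns the truth, from distant starts, with the genotypes and record count you will actually use. That is the test that matters, and it leaves no reason to discard markers.

Keep the window boundaries, shared variance and rules for setting priors that you used in practice. In particular, do not switch to a variance for each window, which would leave the fraction close to wherever you started it. Run stature from 0.04 and 0.4, discard burn-in, confirm that the chains mix and agree, and pool their samples.

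Publish that direct estimate with its credible interval, citing your recovery check in support.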